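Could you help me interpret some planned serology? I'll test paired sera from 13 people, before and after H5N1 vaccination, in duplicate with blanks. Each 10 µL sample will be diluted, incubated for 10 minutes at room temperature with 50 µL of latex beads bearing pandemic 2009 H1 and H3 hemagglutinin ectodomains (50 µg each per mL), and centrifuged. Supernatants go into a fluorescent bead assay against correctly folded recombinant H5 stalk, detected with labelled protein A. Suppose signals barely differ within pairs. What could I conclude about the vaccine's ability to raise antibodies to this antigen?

The deciding issue is what the adsorption removes. H1 and H5 are both group 1 hemagglutinins and share conserved stalk epitopes. Stalk antibodies raised by H5N1 vaccination come largely from memory cells primed by H1, so the H1 ectodomain, which includes its stalk, will capture the very antibodies being sought. H3, from group 2, matters less.

Could the brief incubation leave enough behind? The beads supply up to 2.5 µg of H1, roughly 40 pmol of stalk sites. At a rough 10 to 100 µg/mL of stalk antibody, 10 µL of serum contains only about 1 to 7 pmol. Even allowing for inaccessible sites, substantial depletion is likely, pushing both members of a pair towards background. Protein A's poor detection of IgG3 is minor by comparison, since IgG1 usually dominates.

Similar paired signals would therefore not show that the vaccine fails to raise H5 stalk antibodies. They would show only that no rise was detected in the fraction surviving H1/H3 adsorption, which could happen despite a strong response. The pairs should instead be titrated against the stalk unadsorbed or mock-adsorbed, with adsorbed aliquots alongside to estimate the cross-reactive share.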